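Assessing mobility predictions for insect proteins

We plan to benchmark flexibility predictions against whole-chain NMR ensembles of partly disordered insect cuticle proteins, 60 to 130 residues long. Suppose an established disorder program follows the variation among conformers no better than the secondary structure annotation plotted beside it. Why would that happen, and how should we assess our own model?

Several established predictors do not significantly outrank predicted coil > strand > helix. The reason is unsettled: coil may capture mobile loops, or mainly tails and disordered stretches.

1. Score PSIPRED helix, strand and coil as 1, 2 and 3, to provide a baseline.
2. Compare model and baseline Spearman correlations with local RMSD by a paired Wilcoxon test across proteins, since positive correlation alone is easy.
3. Also control for predicted disorder and terminal distance, as the baseline is an unproven replacement.
4. Treat a median near 0.7 as the practical top, and claim improvement only after clearly beating the baseline.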